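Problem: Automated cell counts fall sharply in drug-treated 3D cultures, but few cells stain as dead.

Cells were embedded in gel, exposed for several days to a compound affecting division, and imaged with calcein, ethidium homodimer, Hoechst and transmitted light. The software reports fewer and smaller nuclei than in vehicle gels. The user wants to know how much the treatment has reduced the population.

Possible cause: Cells may still be present without a detectable nucleus. Ethidium reports membrane damage and may leave them unmarked. A nuclear count can miss around half the population, although support for that figure is limited to high-dose FDI-6.

Check: Scroll through entire calcein bodies in treated and vehicle stacks. Bodies lacking Hoechst at every plane should be rare in vehicle at the same depth. Image a treated, unstained gel to rule out compound fluorescence.

Remedy:

1. Recount from calcein outlines with nuclear seeding and roundness filters disabled. Include ethidium-positive cells and flag dim bodies found only in transmitted light.
2. Report clusters that cannot be split as colonies.
3. Detect DNA separately and attach each piece to its enclosing body, so several fragments still count as one cell.
4. Keep empty bodies, leaving their nuclear measurements missing.
5. Give total cells per gel, with the shares having fragmented and undetectable nuclei next to nuclear size.

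Verification: Compare with blinded hand counts in each condition. Use a different DNA dye after fixation before concluding that DNA has been lost.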